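What a compartment holds depends on both entry and exit, so a single count cannot reveal either rate.

Macrophages in an inflamed mouse abdomen illustrate this. Animals whose cells migrate poorly can have normal counts, possibly because the cells both arrive and leave more slowly. Anyone who treats the count as a measure of arrival misses the defect, however many mice are used.

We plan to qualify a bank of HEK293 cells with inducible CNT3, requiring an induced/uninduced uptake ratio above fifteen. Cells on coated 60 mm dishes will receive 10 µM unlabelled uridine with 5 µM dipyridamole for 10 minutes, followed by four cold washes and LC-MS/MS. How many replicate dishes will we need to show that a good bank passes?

Here too, a final amount stands for entry while exit is being changed, and anything that leaves slowly looks more plentifully supplied.

| Mouse | Dish |
|---|---|
| Abdominal cavity | Cell interior |
| Macrophages counted | Uridine, added or endogenous |
| Possibly slower departure | Equilibrative transporters blocked by dipyridamole |

Retention may inflate the uninduced controls, though this explanation is untested. A good bank is likely to fail, and extra dishes will only make the low ratio more precise.

Settle the inhibitor before the sample size. With uridine, dipyridamole doubles the induced signal but almost quadruples the control, giving about ninefold. Blocking ENT1 alone with 50 nM nitrobenzylthioinosine (NBMPR) keeps controls low and gives just over twentyfold. Pilot both, and no inhibitor, in triplicate with substrate-free blanks. Pick the widest ratio, then base replication and the pass mark on known-good cells under that condition. Another substrate needs another pilot, as gemcitabine favours dipyridamole.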